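A hasty reader would take 88% viability to mean that a thawed cartilage microtissue is nearly unharmed. Yet its whole surface may be dead, probably from an abrupt fall in the surrounding protein concentration. The large living interior dominates the score, although the surface is what must fuse with neighbouring tissue.

A Western blot can be equally deceptive. If an antibody binds a protein carrying either one phosphate or two, a drug that converts the double form to the single may leave the band unchanged. Both measurements merge unlike populations, muting what happens to one.

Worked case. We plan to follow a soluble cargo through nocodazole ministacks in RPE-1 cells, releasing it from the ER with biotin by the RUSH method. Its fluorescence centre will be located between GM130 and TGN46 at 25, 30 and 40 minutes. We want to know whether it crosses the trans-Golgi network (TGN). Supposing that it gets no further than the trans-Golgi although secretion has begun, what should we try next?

A fluorescence centre also merges populations. Cargo still entering the cis face offsets cargo gathering in the TGN, much as the rising phosphate form offsets the falling one. The centre can rest between them, suggesting an exit before the TGN, and measuring more stacks only makes that misleading position more precise. This can happen in HeLa cells, but reports are mixed, and in RPE-1 it is a suspicion to test.

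Unlike dead surface cells, the complicating pool should drain away, so waiting helps. Extend the chase to 60 minutes or more, until the ER is empty but the Golgi still measurable, and see whether cargo reaches TGN46. At plateau times, use immunogold electron microscopy to score each cisterna and the TGN in more than 15 stacks. Finally, give the cargo a site for the mainly TGN protease furin, and blot cells and medium. Mostly intact cellular protein with only cleaved secreted protein would support passage.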